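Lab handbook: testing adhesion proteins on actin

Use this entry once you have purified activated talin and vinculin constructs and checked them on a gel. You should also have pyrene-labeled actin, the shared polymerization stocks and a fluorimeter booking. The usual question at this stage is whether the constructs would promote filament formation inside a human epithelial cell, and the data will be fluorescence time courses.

Fluorescence climbs as actin nuclei form and elongate. Salt screens the complex's binding to actin, while warmth and lower pH favor assembly, so simply salting a room-temperature reaction can conceal real activity.

1. Set 37 °C, pH 7.0 and 100 mM KCl together, because this matters most. Add 1 mM MgCl₂, 0.2 mM EGTA, 0.2 mM ATP and 1 mM DTT.
2. Adjust the pH warm and confirm the cuvette temperature, because buffers drift on heating.
3. Test 1.5–2.5 µM actin first, reducing it if needed, because the lag shortens here.
4. Divide maximum slopes for each protein and the pair by the actin-only slope, to account for spontaneous assembly.
5. Always include a set at 25 mM KCl, pH 7.8 and 20 °C. Failure there too suggests faulty or incompletely activated protein.
6. Take positives stepwise toward 150 mM KCl, because activity beyond 100 mM remains unproven.
7. Count filaments by TIRF and retest with profilin, because slopes alone establish neither nucleation nor relevance to cells.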